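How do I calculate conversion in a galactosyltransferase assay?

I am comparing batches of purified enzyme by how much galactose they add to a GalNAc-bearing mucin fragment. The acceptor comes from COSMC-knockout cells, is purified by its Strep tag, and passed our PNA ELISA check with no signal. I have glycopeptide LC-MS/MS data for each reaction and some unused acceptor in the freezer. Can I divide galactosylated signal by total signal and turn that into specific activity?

Best answer: Measure your starting material first, because that ratio credits every galactose to your enzyme. COSMC is only the chaperone for core 1 synthase, and protein from the knockout may already bear minor core 1 that MS picks up in PNA-negative samples. That would inflate activity most at low conversion.

Run the untreated acceptor, then search it and all reactions with variable HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) on Ser/Thr. Allow mixed, fully occupied peptides. Add NeuAc (+291.0954 Da) if m/z 274.092 or 292.103 appears. Support core 1 calls with a 162.0528 Da shift from the all-Tn precursor, the m/z 366.140 ion, and electron-transfer localization.

If f0 and f are the fractions of GalNAc sites galactosylated before and after incubation, conversion is (f − f0)/(1 − f0). Unequal ionization makes this approximate unless you calibrate it.

Some labs see this background and others do not, so your own blank has to settle it. If the assay demands an acceptor with no initial core 1, switch to a C1GALT1 knockout and verify the new stock.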